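**When a negative means "not yet"**

A scoring time chosen for vigorous specimens turns sluggish ones into apparent failures.

When E. coli mutants are plated around an antibiotic, two days normally suffice for resistant colonies to dot the inhibition zone. Sulfonamides hold even resistant cells back, so the zone can look barren on that day and contain colonies after a week.

Similarly, one biovar of the cattle bacterium Campylobacter fetus is recognised by its hydrogen sulfide, which darkens an indicator strip. Some isolates need five days instead of the prescribed three, and are mistaken for non-producers. Both assays confuse how soon with whether.

**Worked case**

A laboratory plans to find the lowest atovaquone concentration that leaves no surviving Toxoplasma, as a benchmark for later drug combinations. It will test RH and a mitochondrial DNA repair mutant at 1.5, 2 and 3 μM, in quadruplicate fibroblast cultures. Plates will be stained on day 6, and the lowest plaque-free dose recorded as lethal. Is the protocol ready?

It is not. The plaque-free well is the barren zone or pale strip, and day 6 comes from parasites growing freely. Slow survivors would be overlooked, setting the supposedly lethal dose too low. The strip can be read again, but staining kills a culture, so each reading here needs its own plate.

Toxoplasma with impaired mitochondrial DNA repair can survive even 3 μM atovaquone without plaquing by days 5–7. The laboratory should let parasites invade for 4–5 hours, then apply drug and keep it on. It should fix separate vehicle plates on day 6, and search treated spares at high magnification on days 5 and 7 for healthy vacuoles. Since the timing rests on one lineage, those spares should guide the final date. The main treated plates should stay undisturbed until about day 12, then be fixed together and counted, small plaques included.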